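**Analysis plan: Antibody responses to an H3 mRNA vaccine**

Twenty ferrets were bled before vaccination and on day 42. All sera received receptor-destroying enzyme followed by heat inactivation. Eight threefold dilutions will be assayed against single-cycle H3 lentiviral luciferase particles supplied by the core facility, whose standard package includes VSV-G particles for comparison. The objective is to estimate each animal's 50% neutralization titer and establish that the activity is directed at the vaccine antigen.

The provisional specificity control will be RdPro, a modified RD114 envelope, because even treated ferret sera can inhibit VSV-G. As this rests on little evidence, both envelopes will first be tested with several baseline and day 42 sera at all eight dilutions.

Background-subtracted signals will be expressed as percentages of each virus's no-serum value. The adopted control must remain near 100%, within no-serum replicate variation, without dose dependence. Exclusion criteria will then be fixed. A VSV-G decline will not disqualify a titer when RdPro is flat and baseline serum spares H3.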